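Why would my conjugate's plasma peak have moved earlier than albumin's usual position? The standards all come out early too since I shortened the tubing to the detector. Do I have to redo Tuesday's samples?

The shorter tubing explains it, and you shouldn't need to redo Tuesday's samples. There is less volume between the column and detector, so everything arrives earlier, including albumin. The separation itself is unchanged.

To confirm that and use the data:

- Check that the standards all moved by about the same volume, and that your conjugate moved by that amount too. The shift should match the tubing you removed: 10 cm holds about 5 µL at 0.25 mm internal diameter, or 20 µL at 0.5 mm.
- Compare Tuesday's traces with standards run on the same plumbing. If you need to overlay runs from before and after the change, apply the constant offset and note it in your records.
- If you collect fractions, check the delay volume. It needs updating if the path from detector to collector changed.

If the shift is much larger than the tubing accounts for, or grows for later peaks, check the flow rate and column. If only the conjugate has moved further, run one retained sample next to albumin with conjugate added. Bound oligo can make albumin elute slightly earlier, so that is the fairest reference.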